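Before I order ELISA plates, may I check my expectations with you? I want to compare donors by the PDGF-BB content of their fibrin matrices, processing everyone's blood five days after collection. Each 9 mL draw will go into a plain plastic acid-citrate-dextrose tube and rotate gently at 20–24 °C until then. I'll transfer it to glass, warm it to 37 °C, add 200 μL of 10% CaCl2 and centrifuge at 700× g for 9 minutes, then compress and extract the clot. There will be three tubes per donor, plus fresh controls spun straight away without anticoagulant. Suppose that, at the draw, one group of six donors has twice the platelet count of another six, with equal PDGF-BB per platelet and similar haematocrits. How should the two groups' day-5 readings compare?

The comparison depends on whether five days of storage preserves the proportionality between platelet count and clot PDGF-BB, most of which comes from platelet granules.

The first risk is the closed tube. Plain plastic exchanges little gas, and the dextrose feeds lactate production in blood already acidified by the anticoagulant. If platelet-rich samples soured faster, they could leak more PDGF-BB into plasma that is later discarded. Erasing a twofold difference, however, would require them to retain only half as much per platelet. In whole blood, red cells supply most of the glycolysis and buffering, so similar haematocrits should give similar conditions. Gentle rotation at room temperature limits activation, and any leakage or adhesion to the plastic should remove a similar fraction in both groups.

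The second risk is poor clotting, since citrate binds calcium and factors V and VIII decline during storage. The addition supplies roughly 140–180 μmol of calcium, depending on the hydrate, against roughly 110–170 μmol of citrate, which should restore enough free calcium. Glass activates the contact pathway, and warming speeds it. Clotting may be slower, but is unlikely to fail, and the spin should concentrate platelets similarly in both groups. Compression expels some released PDGF-BB, but this loss should also be broadly proportional.

The higher-count group should therefore read roughly twice as high on day 5, with some scatter from clot recovery. Absolute values may fall below the fresh controls, partly because anticoagulant displaces or dilutes some of the blood, so that gap cannot be attributed wholly to storage. The plates can be ordered as planned. Confirm that each clot has set before uniform compression, report PDGF-BB per whole clot or per millilitre of original blood, and dilute the extracts so that both groups fall within the standard curve.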